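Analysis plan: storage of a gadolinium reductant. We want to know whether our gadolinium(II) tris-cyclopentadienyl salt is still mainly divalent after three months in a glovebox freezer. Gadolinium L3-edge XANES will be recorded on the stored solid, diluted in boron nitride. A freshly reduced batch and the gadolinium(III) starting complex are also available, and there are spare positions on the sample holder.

The primary readout will be the second derivative of the rising edge. Gd(II) here is 4f⁷5d¹, so its white line lies at most about 1 eV below that of Gd(III), which makes position a weak test. However, the trivalent complex has a faint shoulder that vanishes on reduction.

1. We will measure both batches, the precursor and a 1:1 mixture of fresh salt and precursor identically, using a simultaneous calibration foil, an unfocused beam, vacuum and 100 K or below.
2. We will normalize and compute d²μ/dE² on one grid, applying throughout the lightest smoothing that reproduces the precursor's shoulder between scans.
3. We will locate the precursor's extra minimum, 2–3 eV below its white-line maximum.
4. The stored batch passes if it lacks this minimum while precursor and mixture show it at comparable noise. A weakened minimum indicates Gd(III), and ingrowth across scans indicates oxidation during measurement.
5. Because decomposition products may lack the shoulder, we will also require a slightly lowered white line that moves to the trivalent position in air.

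No detection limit is established, so we will report "predominantly divalent" without a percentage.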